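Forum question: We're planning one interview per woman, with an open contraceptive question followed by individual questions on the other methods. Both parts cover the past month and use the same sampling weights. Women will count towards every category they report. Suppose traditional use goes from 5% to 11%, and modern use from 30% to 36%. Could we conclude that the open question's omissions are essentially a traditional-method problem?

Best answer: The usual worry would be sample differences, but both figures come from the same women.

The difficulty is that you're comparing gains from unequal starting points. Whenever cues recover unmentioned behaviour, the rarer category looks more dramatic for the same number of additions. Your traditional figure more than doubles, yet each category gains six points. Your conclusion would dismiss as many overlooked modern users as traditional ones.

Prompts can uncover substantial modern use, including implants and injectables, possibly because these don't feel like current activities. Modern gains can rival traditional gains when all methods count, and exceed them when only the most effective counts. Studies disagree, so check your own data under both rules.

Calculate the weighted shares using modern only (M), traditional only (T) and both (C), before and after prompting. The modern gain is ΔM + ΔC. The traditional gain is ΔT + ΔC under your rule, but only ΔT under most-effective coding. Report both, in points as well as proportions.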